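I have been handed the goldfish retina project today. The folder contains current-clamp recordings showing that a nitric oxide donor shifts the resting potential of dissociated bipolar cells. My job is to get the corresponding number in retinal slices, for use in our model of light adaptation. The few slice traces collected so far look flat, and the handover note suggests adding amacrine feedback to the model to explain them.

Before I model feedback, I should remember that retina makes nitric oxide itself. Cells in slices might already be responding maximally, which would also give flat traces. I need to remove that supply and see whether the unchanged dose works again.

I'll alternate slices between a synthase inhibitor and vehicle, matching time and lighting, and lengthen treatment until any recovery plateaus. For each cell I'll subtract predonor from postdonor voltage. If inhibition brings the shift back toward the dissociated value, I'll favor saturation. Otherwise, I'll verify inhibition and drug access before pursuing feedback.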